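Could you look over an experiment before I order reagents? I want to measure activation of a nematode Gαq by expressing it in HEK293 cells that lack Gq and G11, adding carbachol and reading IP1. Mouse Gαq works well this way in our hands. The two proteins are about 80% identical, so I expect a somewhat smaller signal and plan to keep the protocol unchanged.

What catches my eye is that a nematode protein must rely on the cells' own folding machinery and M3 receptors. Despite that identity, it may give no signal at all. Adding only the chaperone RIC-8A, or only more M3, can also fail where both together succeed, so include both immediately.

Transfect 2.8 million cells per 10 cm dish with 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3, 2.4 µg empty vector and 24 µg polyethylenimine. Support for the double requirement is narrow and labs disagree, so check it by comparing neither addition, each alone and both, all with and without Gαq. Keep mouse Gαq as an assay control only.

Two days later, titrate carbachol up to 100 µM for 40 minutes at 37 °C in LiCl buffer. Subtract unstimulated IP1, and require a dose-dependent response above the matched control across three independent transfections. If everything is flat, look at expression and localization before concluding that the protein is inactive.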